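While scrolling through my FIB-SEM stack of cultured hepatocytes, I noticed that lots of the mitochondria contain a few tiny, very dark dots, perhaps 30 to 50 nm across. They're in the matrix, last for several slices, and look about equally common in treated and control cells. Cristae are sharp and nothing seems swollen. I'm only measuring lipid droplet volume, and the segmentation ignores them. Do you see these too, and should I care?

Those are almost certainly normal mitochondrial matrix granules, also called dense granules, and you can carry on. They are a textbook feature of hepatocytes, and the size, location and number all fit. They contain phospholipid and protein, are traditionally associated with calcium and other divalent cations, and take up osmium strongly, which makes them so dark. At typical FIB-SEM steps of 5 to 10 nm, each should last several slices, just as you describe.

The deposits associated with injury are generally larger and fluffy or needle-like, and usually come with swelling and disrupted cristae. Your mitochondria show neither, and the granules are similarly common in both groups.

Since the segmentation ignores them, they have no effect on your lipid droplet volumes, and no extra controls are needed. If they are conspicuous in a figure, just identify them as matrix granules in the legend.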